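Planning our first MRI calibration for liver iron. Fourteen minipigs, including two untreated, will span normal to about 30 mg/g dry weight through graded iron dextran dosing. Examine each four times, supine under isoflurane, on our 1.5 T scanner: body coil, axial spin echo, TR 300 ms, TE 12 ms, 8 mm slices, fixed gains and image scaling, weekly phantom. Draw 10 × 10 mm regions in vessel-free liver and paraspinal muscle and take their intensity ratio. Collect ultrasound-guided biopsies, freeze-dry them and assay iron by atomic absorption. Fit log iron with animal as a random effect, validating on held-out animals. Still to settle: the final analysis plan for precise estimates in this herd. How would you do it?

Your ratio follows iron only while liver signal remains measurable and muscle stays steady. The first condition can be read from your planned images by comparing the darkest livers with background. The second raises a more basic question: what does dividing by muscle buy here? A ratio cancels variation shared by both tissues, such as changes in gain or scaling, but it also imports whatever varies in muscle alone. You have one scanner, a body coil, fixed gains and fixed scaling, so there may be little to cancel. Meanwhile muscle has a T1 of roughly a second and recovers only about a quarter of its magnetisation at TR 300 ms. Its signal will be fairly weak and sensitive to differences in T1, fat content and region placement. The ratio therefore risks being less precise than its numerator, and your own data can test that without another scan.

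I would keep the acquisition and make mean liver signal, S, the primary predictor. Fit ln(iron) = a + b × S with a random animal intercept, using the weekly phantom to watch for drift. Fit the ratio in the same form, leave out one whole pig at a time, and keep the muscle reference only if it lowers prediction error up to 30 mg/g. The raw-signal calibration will hold only for this scanner, coil and settings.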